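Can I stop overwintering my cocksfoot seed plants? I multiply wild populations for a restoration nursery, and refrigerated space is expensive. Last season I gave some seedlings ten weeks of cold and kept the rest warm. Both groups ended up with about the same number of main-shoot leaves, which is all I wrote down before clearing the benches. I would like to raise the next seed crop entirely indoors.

Reading those counts as "no cold needed" could leave you with leafy pots and hardly any seed. In timothy, another forage grass, leaf totals often barely move even when chilling determines whether heads appear. That evidence is limited and does not settle cocksfoot, so check your counts against flowering first.

Give batches 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days, timed to finish together. Move them to 15–20 °C with 16 h of light. For roughly 100 days, note when each plant heads and which never do. Those are your most important records.

Also sort shoots into leafy, elongating but vegetative, and generative, slitting open any doubtful tips. Work out the generative percentage for main and side shoots separately, since your crop depends on both. Use the shortest treatment after which these percentages and heading dates stop improving.

Drop chilling only if warm-grown plants head just as quickly and fully, and do so again in a repeat. The answer holds for the day length you tested, since lighting can change a grass's need for cold.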